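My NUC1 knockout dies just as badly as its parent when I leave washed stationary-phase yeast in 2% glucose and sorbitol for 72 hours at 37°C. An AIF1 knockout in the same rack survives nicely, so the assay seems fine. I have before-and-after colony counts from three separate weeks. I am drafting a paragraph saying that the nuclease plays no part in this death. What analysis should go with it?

Retest with less glucose before writing that. Your 2% is 110 mM, which can erase almost three logs of protection from one deletion while another still rescues. Titrate the parent from 0 to 110 mM and pick the first dose where survival bottoms out above your detection limit. Expect around 10 mM, though evidence across strains is thin. Repeat there and at 110 mM, confirming that glucose remains. Compare log10(knockout survival / parent survival) between doses, with confidence intervals. If only the lower dose shows rescue, write that Nuc1's contribution depends on dose.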